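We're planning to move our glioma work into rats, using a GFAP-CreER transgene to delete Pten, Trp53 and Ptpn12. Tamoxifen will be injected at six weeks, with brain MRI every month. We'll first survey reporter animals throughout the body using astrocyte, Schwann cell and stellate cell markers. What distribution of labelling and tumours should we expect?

You're carrying a cell-type label into another species while testing only for its familiar owners. Other lineages may share it, and remain inconspicuous until a mutation expands them. That happens with a zebrafish pacemaker reporter: in a particular double mutant, labelled cells of the heart's covering build up and masquerade as extra pacemaker tissue.

Your survey will probably look reassuring, since it can name only expected cells. Any labelled endothelium could be mistaken for glia hugging a vessel, leaving a tumour source unlisted.

In one mouse GFAP-CreER line, a little recombination in skin endothelium gives nearly every triple mutant angiosarcoma, while Pten/Trp53 mutants have no vascular skin lesions. For rats this is only a suspicion. To test the labelling, add CD31 to all tissues from induced and uninduced reporters, especially head, paw and perianal skin. Work from vessels towards the reporter, scoring around 3,000 endothelial cells per site across animals. Positives would establish a risk without predicting tumours, and should prompt routine checks for dark skin lesions.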